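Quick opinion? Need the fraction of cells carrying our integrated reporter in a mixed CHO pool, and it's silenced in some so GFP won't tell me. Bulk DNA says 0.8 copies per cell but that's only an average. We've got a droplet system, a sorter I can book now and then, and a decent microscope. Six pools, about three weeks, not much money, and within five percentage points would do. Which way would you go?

I'd put intact cells through your droplet system, with a duplex assay for the reporter and a CHO reference gene. The fraction of reference-positive droplets that also contain reporter gives you the carrier fraction, regardless of silencing or copies per cell, and all six pools fit on one plate.

Wash a highly viable culture twice in PBS, strain it and check for single cells under the microscope. Add about 1,000 cells in 1 to 2 µL to each 20 µL reaction and generate droplets immediately, because early lysis separates reporter from reference. The mix itself can lyse cells and speed only shortens the exposure, so check whether a ten-minute wait changes the result. Leave out restriction enzyme and start with the usual ten minutes at 95°C for lysis. Three wells per pool give ample counts, and at that loading shared droplets bias the result by less than a percentage point.

The main risk is incomplete lysis making a single reporter copy drop out. Spend the first week testing parental cells, GFP-positive cells from one sorter booking, and a 50:50 mixture. They should read close to 0, 100 and 50%. Run the final wash too, to check for free DNA. Many reporter-only droplets mean early lysis or reference dropout. If the controls land within about three points, run the pools in week two and repeat on another day. Each result should be at least as high as that pool's GFP-positive fraction.

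If the controls fail, sort single cells into proteinase K lysis buffer, digest, heat-inactivate and run the same duplex by qPCR. You need about 400 scored cells per pool for five points at 95% confidence, which makes it the dearer option. You can cut that considerably by recording the GFP-positive fraction and testing only the negatives. For example, if 40% are green and a quarter of the rest carry the reporter, the total is 55%.

I'd only grow clones if you also want to keep the lines, since that would use most of your three weeks and favour cells that clone well.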